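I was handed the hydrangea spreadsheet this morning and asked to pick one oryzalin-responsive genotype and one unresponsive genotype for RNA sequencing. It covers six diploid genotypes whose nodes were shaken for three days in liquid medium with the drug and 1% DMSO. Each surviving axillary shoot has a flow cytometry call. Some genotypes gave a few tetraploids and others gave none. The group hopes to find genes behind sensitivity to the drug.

Before ranking anything, I need to know whether those tetraploids reflect oryzalin at all. Shaking with solvent can produce tetraploids and mixoploids by itself, even in axillary shoots. The evidence is slim, but the tendency may differ between plants, so I cannot subtract one standard figure. My apparent responder might simply double under handling, and we would be sequencing for the wrong trait.

I will first have the stocks checked for mixoploidy. Then I need each candidate rerun with and without oryzalin, side by side, with equal numbers and the same solvent, shaker time and transfers. Using 3/n as the 95% upper limit for a zero count, I want at least 60 screened shoots per group to get down to 5%.

Both groups go through cytometry, one shoot per surviving node, with tetraploids, mixoploids and octoploids listed separately. For each genotype I will take treated minus control yield, per node started and per survivor, with a confidence interval and Fisher's exact test. I will choose a pair only if those net effects clearly differ. Today's sheet cannot support that choice.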